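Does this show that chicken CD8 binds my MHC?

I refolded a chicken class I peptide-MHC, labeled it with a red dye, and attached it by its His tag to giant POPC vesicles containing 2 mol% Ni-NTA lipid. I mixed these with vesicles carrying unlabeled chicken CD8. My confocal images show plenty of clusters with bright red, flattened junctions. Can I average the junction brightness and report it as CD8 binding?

Best answer: Your CD8 vesicles have no marker of their own, so check which partners actually form those junctions. Two vesicles carrying only refolded, labeled class I MHC can adhere and concentrate it between them, perhaps because the membrane aligns molecules and lets weak interactions cooperate. Averaging every junction would credit that to CD8.

The evidence comes from one laboratory using mouse and human proteins, so test your chicken complex directly. Most importantly, image the MHC vesicles alone at your working loading. Subtract background from the mean intensities and calculate R = I(contact) / [I(free A) + I(free B)], where the denominator sums the two vesicles' free membranes. A junction twice as bright as either equally coated partner gives R = 1, which is mere overlap. If protein R exceeds 1 while a lipid dye stays near 1, you have self-binding. Compare means over at least three preparations, with human CD58 alone as a negative control and CD2 against CD58 as a positive.

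Then give the CD8 vesicles a distinct lipid dye, and report MHC–CD8 and MHC–MHC junctions separately.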